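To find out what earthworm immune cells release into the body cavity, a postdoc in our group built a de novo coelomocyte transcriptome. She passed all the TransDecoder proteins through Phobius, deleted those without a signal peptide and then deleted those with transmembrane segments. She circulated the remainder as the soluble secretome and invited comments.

Most people would begin with this same single pass, but it trusts every predicted start. When TransDecoder opens an ORF too far upstream, a real signal peptide sits behind spurious residues and can be scored as a transmembrane segment. Her first deletion would remove that protein.

She should retrieve the rejects whose first helix begins within roughly 70 residues, treating that limit as an untested guess. In each, she should locate the last methionine before the helix, discard the residues ahead of it and give the shortened protein to Phobius. Only those acquiring a signal peptide join her positives, and those without a suitable methionine stay unresolved. The transmembrane filter comes last.

No general recovery rate is established, but she can estimate her own loss as rescued / (rescued + first-pass positives). Because she is screening a whole proteome, she should be wary of true anchors that look cleavable after trimming. I would label every rescue and seek support from homolog starts and a second cleavage-site predictor.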